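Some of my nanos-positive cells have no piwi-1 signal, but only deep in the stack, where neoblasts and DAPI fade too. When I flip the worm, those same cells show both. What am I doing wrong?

Nothing is wrong with your staining. You're losing signal with depth, and flipping the worm was the right test: those cells express both genes. Tissue scatters light and blurs the focus, so everything dims, including DAPI. The piwi-1 signal probably vanishes first because it starts closer to background in these cells, and it will suffer more if it's in the shorter-wavelength channel.

The simplest solution is to keep imaging from both sides. Mount worms between two #1.5 coverslips with a thin spacer, and score dorsal cells from the dorsal stack and ventral cells from the ventral one. Use a landmark such as the gut to divide them so that nothing is counted twice.

If you need a single stack, check the refractive index match, since an oil objective looking into a watery mountant loses signal quickly. Clear overnight in about 80% glycerol and use a glycerol or silicone objective if you have one, adjusting the correction collar on deep nuclei. You can also ramp laser power with depth, setting it at three or four planes so that neoblasts look similarly bright without saturating. That's fine for calling cells positive, but don't compare intensities across depths. In your next staining, putting piwi-1 in a red or far-red channel should buy a little more reach. For animals too thick to see the middle from either side, fall back on sections.

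When scoring, call a cell piwi-1 negative only if its nucleus is crisp and nearby neoblasts at the same depth are clearly positive. Otherwise, mark it unscorable. For stacks you already have, plot DAPI intensity against depth and use your flipped pairs to find the level at which piwi-1 starts being missed. Exclude all cells beyond that cutoff, including the double positives, so that you don't bias the percentage.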